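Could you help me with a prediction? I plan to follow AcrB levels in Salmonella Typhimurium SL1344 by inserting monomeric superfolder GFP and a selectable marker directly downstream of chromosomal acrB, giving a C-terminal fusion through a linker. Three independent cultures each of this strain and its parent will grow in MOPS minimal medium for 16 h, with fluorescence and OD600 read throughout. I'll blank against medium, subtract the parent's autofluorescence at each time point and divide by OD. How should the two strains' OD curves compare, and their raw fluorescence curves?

The growth prediction depends on whether the tag costs the cells anything. GFP adds about 27 kDa to each subunit of a trimeric pump, so it could in principle disturb assembly or transport. However, AcrB's C-terminus lies in the cytoplasm, where superfolder GFP folds well, away from the periplasmic regions that bind substrates and AcrA. The linker and monomeric variant further limit interference, and acrB is last in its operon, so the marker doesn't interrupt acrA. Even complete loss of AcrB usually has little effect on growth in drug-free medium, so the fusion would have to be actively harmful to shift the curve much, which is unlikely at native expression. For the same reason, matching growth won't prove normal pumping. If you need that claim, compare the strains' MICs for a substrate such as novobiocin.

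For fluorescence, the question is whether a single-copy fusion will show above the background from cellular and secreted flavins. AcrB is constitutively expressed and fairly abundant for a membrane protein, and MOPS minimal medium has little fluorescence of its own, so it should be detectable once the cultures have gained some density. Background may be a sizeable part of the total, but subtracting the parent at each time point is appropriate when the strains grow alike. The earliest corrected values will be noisy because you are dividing a small difference by a small OD.

I would expect essentially overlapping OD curves, with similar lag, growth rate and final density. Raw fluorescence should start near the medium blank for both strains and then separate. The parent's should rise somewhat through autofluorescence, while the tagged strain's should climb consistently above it, broadly following biomass and flattening as growth stops. That difference divided by OD is a reasonable measure of relative AcrB abundance per unit biomass.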